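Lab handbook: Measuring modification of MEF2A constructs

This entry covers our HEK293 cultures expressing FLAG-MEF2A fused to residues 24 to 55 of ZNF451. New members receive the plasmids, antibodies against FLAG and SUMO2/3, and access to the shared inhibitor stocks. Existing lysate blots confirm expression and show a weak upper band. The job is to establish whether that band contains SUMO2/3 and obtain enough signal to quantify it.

The fusion draws on the same limited pool of free SUMO2/3 as other cellular proteins, and that pool shrinks when proteasomes are blocked. This is the likely reason MG132 can reduce the very modification it was meant to preserve.

1. **Grow the cultures without MG132.** This choice matters most, because protection from degradation gains you little unless the conjugates are actually being degraded.
2. **Allow 24 to 48 hours for expression.** Transfect unfused MEF2A in parallel to show the baseline, and noncleavable linear MEF2A-SUMO2 to represent one SUMO per molecule.
3. **Disable both SUMO-interacting motifs in the negative control.** A module with one motif intact can retain cellular activity.
4. **Give one extra well 5 µM ML792 for four hours.** Authentic conjugates depend on the SUMO E1 and should be lost.
5. **Harvest into cold Tris-buffered saline.** Supplement it with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide. The last ingredient stops SUMO proteases from stripping the target.
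6. **Enrich on anti-FLAG beads, then probe for FLAG and SUMO2/3.** Crude lysates can conceal modified protein.
7. **Compute R = SUMO2/3 signal / FLAG signal.** This corrects for recovery. Sample R over standard R estimates the fraction modified, although chains or multiple sites exaggerate it.
8. **Examine turnover on a separate plate.** Our default rests on little evidence, and results elsewhere are mixed, so verify it for MEF2A. Set up vehicle, MG132, cycloheximide and combined wells, starting cycloheximide at 30 µg/mL 30 minutes ahead. Record R, total fusion, ubiquitin conjugates and free SUMO2/3, choosing a gel that keeps small proteins.
9. **Interpret those readings together.** Suspect a SUMO shortage when R and free SUMO drop but total fusion holds. Inspect the pellet, since insoluble conjugates could mimic a loss. Change step 1 only if MG132 clearly strengthens the signal.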